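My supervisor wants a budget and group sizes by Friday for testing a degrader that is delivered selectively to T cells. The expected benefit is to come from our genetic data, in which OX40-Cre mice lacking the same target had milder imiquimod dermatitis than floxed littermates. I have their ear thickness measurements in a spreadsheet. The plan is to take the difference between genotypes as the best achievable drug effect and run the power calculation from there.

These measurements come from ears in which Cre has probably acted twice over, in T cells and throughout much of the epidermis and its follicles, where this driver recombines even in health. My spreadsheet therefore reflects a presumed combined knockout, while the degrader reaches only T cells. The achievable benefit could be zero. I will check deletion in sorted keratinocytes and budget first for irradiated Cre-negative hosts given mutant or Cre-only marrow, challenged after eight to twelve weeks with chimerism confirmed. That difference, checked by purified T cell transfer, belongs in my power calculation.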